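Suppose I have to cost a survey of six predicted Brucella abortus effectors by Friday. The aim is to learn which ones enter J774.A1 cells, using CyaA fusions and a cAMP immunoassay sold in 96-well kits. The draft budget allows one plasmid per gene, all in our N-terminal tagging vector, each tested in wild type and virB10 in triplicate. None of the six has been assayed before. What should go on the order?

Each cAMP value will come from a fusion protein entering the host cell, where calmodulin activates its cyclase. The value therefore belongs to the construct, and in these infections the end that carries CyaA can make a large difference. Some effectors favor one end and some the other, even when they share a domain. With six plasmids I could miss a substrate, and every negative would be inconclusive however good its blot. The main change to the budget is twelve plasmids.

1. I'll build CyaA–candidate and candidate–CyaA for every gene, in one backbone with the bcsp31 promoter.
2. Each goes into wild type and virB10, making 24 strains. I need anti-CyaA antibody to confirm expression in all of them.
3. Uninfected cells, CyaA alone and BPE123–CyaA bring me to 27 conditions, or 81 wells in triplicate.
4. I'll start with 10^5 cells per well in 96-well plates and 250 bacteria per cell. After 4 hours I'll wash gently five times with PBS, lyse, and run the immunoassay. With duplicate standards and blanks I'm likely to overflow one kit, so I'll allow two per run.
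5. My negative controls will set background. The guide figure of 1,500–2,000 fmol/ml depends on the setup.
6. I'll score each orientation on its own. A signal above background that clearly falls in virB10 supports secretion-dependent delivery, and one that persists does not.

I also need a reserve for candidates that are negative both ways while the controls work. Those get a blot for fusion quality and a calmodulin-stimulated cyclase assay on bacterial lysate. Scarce, clipped or inactive fusions get repaired and retested. If both are intact and active, I report "translocation not detected at 4 hours," and if I can't run the checks, I record the candidate as inconclusive.

Once a protein has a working orientation, its follow-up experiments can use that one alone. Friday's order will cover twelve constructs, two kits per run, antibody, calmodulin and some spare cloning reagents.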